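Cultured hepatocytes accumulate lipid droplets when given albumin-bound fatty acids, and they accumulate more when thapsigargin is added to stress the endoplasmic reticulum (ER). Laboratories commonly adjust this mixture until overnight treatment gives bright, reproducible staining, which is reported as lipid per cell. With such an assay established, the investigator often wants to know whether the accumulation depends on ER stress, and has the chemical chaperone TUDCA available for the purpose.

Test TUDCA across a palmitate series, because the load that stains brightest can conceal rescue completely. At high loads, fatty acids alone may supply over half the signal. The chaperone might also be overwhelmed, although this is untested.

Hold oleate at 25 µM and use 0, 50, 100 and 200 µM palmitate. At each level, run wells with and without 1 µM thapsigargin, each with and without 500 µM TUDCA pretreatment. Include carrier, TUDCA-only and thapsigargin-only controls.

After 18 hours, measure lipid per cell for fatty acids alone (F), with thapsigargin (S), and with both drugs (R). The stressor's share is (S − F)/S, and the rescued fraction of that share is (S − R)/(S − F). Judge rescue at the lowest load where S clearly exceeds F, and repeat independently. Confirm stable nuclear counts, and check that TUDCA lowers CHOP and spliced XBP1 at about 4 hours.

Expect rescue at 0–50 µM and possibly none at 200 µM. These boundaries rest on narrow evidence, so establish them for your cells and albumin ratio.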